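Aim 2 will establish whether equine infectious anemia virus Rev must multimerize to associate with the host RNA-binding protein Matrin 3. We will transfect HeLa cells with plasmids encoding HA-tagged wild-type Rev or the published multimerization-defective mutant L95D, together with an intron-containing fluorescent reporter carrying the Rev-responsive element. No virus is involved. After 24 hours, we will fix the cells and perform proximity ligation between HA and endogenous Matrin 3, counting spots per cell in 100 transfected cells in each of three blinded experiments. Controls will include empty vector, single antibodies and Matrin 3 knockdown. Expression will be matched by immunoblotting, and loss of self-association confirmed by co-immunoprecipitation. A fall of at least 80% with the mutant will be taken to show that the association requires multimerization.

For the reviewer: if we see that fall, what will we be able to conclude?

Proximity ligation reports how often two epitopes lie within a few tens of nanometres, and Matrin 3 is an abundant, overwhelmingly nuclear protein. The spot count will therefore depend on how much Rev is in the nucleus and where it sits, as well as on any association between the two.

Several ordinary explanations for a fall are well covered. Empty vector, single antibodies and Matrin 3 knockdown address nonspecific signal, while blinding and replication make a counting artefact of this size unlikely. Immunoblotting excludes a gross shortage of mutant protein. It does not, however, show that equal amounts reach the nucleus. Rev shuttles, and if L95D shifts it towards the cytoplasm, spots could largely disappear with its ability to associate with Matrin 3 intact.

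The deeper difficulty is that one substitution is being asked to stand for one function. Replacing a leucine with a charged residue may disturb the fold as well as a contact between subunits. This Rev binds RNA through basic segments far apart in its sequence, so a changed fold could plausibly impair binding to the responsive element. Because Matrin 3 also binds RNA, the wild-type signal may reflect two proteins on the same transcript, and a mutant that left that transcript would lose the signal. Co-immunoprecipitation would confirm that self-association is lost, but a misfolded protein would give that result too. It cannot show that this loss caused the fall, and neither can an 80% threshold.

If the fall is seen, the applicants can conclude that L95D greatly reduces the proximity signal between Rev and Matrin 3 in HeLa cells. That is consistent with a requirement for multimerization, but I am confident it would not establish one, although I cannot say which alternative is likeliest. I recommend adopting that narrower reading, with two additions if they wish to go further. They should measure nuclear HA fluorescence in the scored cells and compare spots at matched nuclear levels. They should also test whether fusing an unrelated oligomerization domain to L95D restores both self-association and the signal. Rescue would support the proposed requirement, whereas failure would leave it open.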